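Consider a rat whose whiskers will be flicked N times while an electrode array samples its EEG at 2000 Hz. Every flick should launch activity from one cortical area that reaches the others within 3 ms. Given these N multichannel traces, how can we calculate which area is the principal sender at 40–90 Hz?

Delayed transmission makes each sample depend on earlier ones, so trial r follows xᵣ(t) = Σₖ Aₖ(t)xᵣ(t−k) + noise. Covering 3 ms requires 0.003 × 2000 = 6 lags.

Identical stimuli suggest estimating shared coefficients with one General Linear Kalman Filter. Yet at this rate, with typical constants, that estimate fails to isolate the sender even while fitting well. This is an observed failure, which the equation does not explain.

Because the equation holds for each trial, we can fit each alone, with both constants at 0.02, and obtain its squared partial directed coherence Pᵣ. Form P = ΣᵣPᵣ/N and select the area with the largest 40–90 Hz outflow.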